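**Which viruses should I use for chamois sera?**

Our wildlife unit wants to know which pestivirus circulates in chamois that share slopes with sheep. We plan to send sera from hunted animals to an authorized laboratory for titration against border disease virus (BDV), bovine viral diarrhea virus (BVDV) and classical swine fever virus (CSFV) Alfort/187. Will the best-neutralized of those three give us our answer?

**Best answer:** Add genotype 2 CSFV, such as Catalonia01, from day one, preferably with the Italian ovine pestivirus. Ewes experimentally infected with that CSFV relative neutralize genotype 2 strongly, yet generally neutralize genotype 1 (your Alfort/187) less well than BDV. Your trio would tend to mislabel them BDV. This is known in sheep and may differ in chamois, but cover the possibility.

Read each strain to endpoint. Titers against either addition well above BDV and BVDV suggest something CSFV-related, without reliably separating the ovine virus from CSFV. Pass those findings to your veterinary authority.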